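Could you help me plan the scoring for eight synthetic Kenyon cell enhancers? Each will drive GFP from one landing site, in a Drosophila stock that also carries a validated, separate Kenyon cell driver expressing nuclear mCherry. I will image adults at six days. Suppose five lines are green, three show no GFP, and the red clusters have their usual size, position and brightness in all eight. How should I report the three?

Report the three as having no detectable enhancer activity in Kenyon cells at six days.

That call needs more evidence when GFP is the only thing imaged. With synthetic Kenyon cell enhancers, dark lines can also lack the marker Dachshund, leaving it unclear whether normal target cells were there to express the reporter. In your supposed result, the separate mCherry label shows normal Kenyon cells in the very brains that lack GFP. It already provides what a Dachshund stain would be used to establish, so you can score in the ordinary way.

1. Confirm the genotype of each line and verify its construct, so that each result belongs to the intended design.

2. Collect age-matched adults, with about ten brains per line. Include a green line and the red-labelled stock without a GFP construct in each session.

3. Prepare all the brains alike. If you amplify GFP with an antibody, use the same mixture throughout.

4. Set the green channel using the positive line, then hold those settings fixed. Acquire red and green sequentially to limit bleed-through.

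5. Take stacks through the full depth of both Kenyon cell clusters, so that expression in a small subset is not overlooked.

6. Outline the clusters using mCherry and measure GFP within those outlines. Compare it with the background in the stock without the construct, and inspect the individual slices for sparse positive cells.

7. Show both channels in the figure, and state the age and number of brains. Keep the conclusion to that stage, since you will not have examined larvae or pupae.

There is no reason here to outcross these lines or inject them again. If GFP stays at background within the normal red clusters, enter all three as inactive at the age tested and take the five working designs forward.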